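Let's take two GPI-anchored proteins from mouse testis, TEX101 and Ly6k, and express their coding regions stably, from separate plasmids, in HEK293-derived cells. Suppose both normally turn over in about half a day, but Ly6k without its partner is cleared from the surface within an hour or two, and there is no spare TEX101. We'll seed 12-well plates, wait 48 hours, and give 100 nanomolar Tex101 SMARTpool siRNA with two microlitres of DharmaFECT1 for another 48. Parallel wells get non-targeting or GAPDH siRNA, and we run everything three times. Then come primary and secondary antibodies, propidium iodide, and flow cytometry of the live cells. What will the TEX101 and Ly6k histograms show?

Let's first check whether 48 hours is long enough. If silencing takes roughly 12 hours to develop and TEX101 has a half-life of about 12 hours, we get three half-lives of decay, leaving an eighth of the original protein. With a plausible 70–90% loss of message, continuing synthesis brings the total to roughly 20–40% of control. There is no spare TEX101 to buffer that fall, and unpartnered Ly6k disappears in an hour or two, so Ly6k should follow with very little lag.

Could the knockdown fall short? Our construct carries only the coding region, so any pool member aimed at an untranslated region has no target. We can check the four sequences, but such pools usually include coding-region duplexes, and at about 25 nM each, even one or two effective ones should suffice. HEK293 cells also transfect readily, provided we seed them so that they are still subconfluent two days later.

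We might also wonder whether the pool silences Ly6k directly, since 100 nM is high enough for off-target effects. Those mostly arise through seed matches in 3′ untranslated regions and are usually modest, and our Ly6k construct lacks its native one. Mimicking a roughly threefold drop would probably need a close match to the Ly6k transcript, which is unlikely. Separate plasmids also mean that cutting the Tex101 message does not destroy the Ly6k message.

So we expect both histograms to shift left in the live, propidium-negative cells given Tex101 siRNA. TEX101 should fall to roughly 20–40% of its background-corrected control signal, and Ly6k should fall by a similar proportion because it has lost its partner. Poorly transfected cells may leave a bright shoulder in each, while the non-targeting and GAPDH wells should stay bright for both proteins.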